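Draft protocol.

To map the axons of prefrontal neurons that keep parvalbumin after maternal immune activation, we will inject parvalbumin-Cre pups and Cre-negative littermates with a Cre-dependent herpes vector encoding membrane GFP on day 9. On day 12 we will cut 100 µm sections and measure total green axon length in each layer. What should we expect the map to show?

Comments. Leak is the obvious worry, but the Cre-negative littermates will reveal it.

More troubling is the assumption that cells leave a population when its marker leaves them. Disturbed cells can lose one identifying molecule while keeping others. Axons given an actin-stabilising drug, for example, lose spectrin along some stretches, for unknown reasons, while their tubulin runs on unbroken.

Here parvalbumin can go while Cre stays. Expect the map to include neurons that lost the marker, exaggerating the axon length credited to those that kept it.

In these pups, Cre can be present shortly after parvalbumin transcript and protein become undetectable, and that is enough for a fast vector. Please amend the protocol as follows.

1. Stain treated and control pups for Cre and parvalbumin on day 9. Extra marker-negative cells within a stable Cre total mean that affected neurons are accessible.
2. At collection, count all green cell bodies, then classify them by parvalbumin, GABA and VGLUT1.
3. Trace axons from classified cell bodies, and report the parvalbumin-positive and parvalbumin-negative groups separately.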